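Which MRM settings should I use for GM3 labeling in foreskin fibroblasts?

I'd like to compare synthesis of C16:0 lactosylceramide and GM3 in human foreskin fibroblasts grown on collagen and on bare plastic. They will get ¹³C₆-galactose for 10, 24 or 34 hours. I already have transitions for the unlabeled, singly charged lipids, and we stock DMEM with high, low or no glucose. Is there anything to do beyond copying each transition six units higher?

A result from those copied transitions would understate your labeled lipid by more than threefold. In human skin fibroblasts, labeled lactosylceramide and GM3 mainly turn up at M+12, with both hexoses heavy. The likely explanation is that an epimerase passes label from UDP-galactose into UDP-glucose. Your M+6 peaks could look perfectly clean while most of the signal went unrecorded.

Make two copies of each transition, raising the precursor by 6.02 in one and 12.04 in the other. If your product ion contains no hexose, leave its mass alone. Keep the unlabeled transition too.

Of your three bottles, take the high-glucose one. M+12 predominates even at 25 mM, and reducing glucose in the hope of helping the tracer may lose you much of the labeling instead.

Seed coated and uncoated 12-well plates with 100,000 cells per well, then switch to fresh medium with 2.5 mM labeled galactose a day later. At each harvest, extract the equivalent of 30–50 µg of protein. Compare collagen with plastic using the combined M+6 and M+12 signal for each lipid.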